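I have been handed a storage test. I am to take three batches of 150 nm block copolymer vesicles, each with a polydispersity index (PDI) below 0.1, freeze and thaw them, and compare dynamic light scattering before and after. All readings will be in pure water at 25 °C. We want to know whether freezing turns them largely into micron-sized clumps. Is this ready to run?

A viscosity change could imitate growth, but solvent and temperature are the same throughout.

I pause over accepting batches on one number drawn from a pooled signal. Bright, large objects can drown out faint, small ones, which is probably part of why broad vesicle mixtures sometimes score below 0.1, and why 0.08 against 0.13 can rank batches backwards. Mine may well be less uniform than they appear.

For that to mislead me, though, my answer would have to depend on their width. I am looking for wholesale clumping, which this instrument detects readily whether the starting spread is 15% or 30%.

I will run it as written, reporting z-average and PDI before and after, and reading a shift into the micron range as clumping. I need make no claim that the batches are narrow.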